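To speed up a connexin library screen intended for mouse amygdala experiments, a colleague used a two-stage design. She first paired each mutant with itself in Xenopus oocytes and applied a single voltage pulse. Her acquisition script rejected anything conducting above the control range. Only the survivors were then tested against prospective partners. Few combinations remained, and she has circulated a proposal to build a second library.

Retest the rejected mutants in mammalian cells before building another library. The script treats an oocyte current as a prediction for mouse neurons, but a variant can self-couple in oocytes and show none detectably in a mammalian host. More pulses or a different cutoff would not reveal this. The evidence is too sparse to predict how many she will recover.

She should coculture HEK293FT populations separately transfected with green and far-red connexin fusions, testing each mutant against itself, prospective partners, Cx36 and Cx43. Docking transfers label between cells. After excluding doublets on the cytometer, she can compare 100 × dual-labelled cells / transfected cells with known incompatible controls over about six replicates. Imaging should confirm that negative mutants reach the membrane.

Promising combinations then need dual patch clamp in cells lacking Cx43 and Cx45. A pair earns testing in mice when the partners conduct together and both self-pairings match untransfected cells closely enough to exclude meaningful leakage. A second library is justified if unwanted coupling persists in these assays.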